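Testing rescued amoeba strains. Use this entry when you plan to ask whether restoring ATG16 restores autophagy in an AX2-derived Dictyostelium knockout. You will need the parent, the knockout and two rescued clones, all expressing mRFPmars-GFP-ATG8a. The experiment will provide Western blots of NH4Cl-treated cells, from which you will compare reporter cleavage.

1. Plan to quantify joined RFP-GFP. Cells lacking ATG16 or ATG12 make less of it than AX2. Free GFP is undetectable even in AX2 under these conditions, so it cannot reveal rescue.

2. Give every strain two treatments of 100 mM NH4Cl, each lasting two hours, before lysis. Matching the treatment makes the parent and knockout useful references.

3. Leave the membrane intact from 20 to 100 kDa. This covers the calculated positions of full reporter (about 70 kDa), RFP-GFP (54 kDa) and free GFP (26 kDa).

4. Confirm band identity with GFP, RFP and ATG8a antibodies, since size alone can mislead. The joined product should lack only the ATG8a signal.

5. Measure both upper bands with anti-GFP. RFP-GFP / (RFP-GFP + full-length reporter) is a proposed relative index that has not been validated.

6. Word the conclusion as restored reporter cleavage. The product probably arises in autolysosomes, but clipping elsewhere or during lysis has not been excluded. Take forward clones whose joined band reproducibly returns toward the AX2 level.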